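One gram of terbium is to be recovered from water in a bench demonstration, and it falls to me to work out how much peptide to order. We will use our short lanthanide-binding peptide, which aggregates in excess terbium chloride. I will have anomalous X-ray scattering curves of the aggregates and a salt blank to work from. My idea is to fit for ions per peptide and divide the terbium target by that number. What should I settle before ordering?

I should fit the spheres with a separate terbium chloride phase beside the peptide–terbium complex and water, and use only the complex's ratio. A homogeneous fit treats all terbium enriched in the particles as bound, even with the blank subtracted. Its roughly tenfold overcount would have me ordering a tenth of what we need.

I'll refine against the nonresonant, cross and resonant terms together, varying ions per peptide, both solute densities and volume fractions, particle concentration and size distribution. One gram is 6.3 mmol of terbium, so I need 6.3 mmol divided by that ratio. At about two, that means a little over 3 mmol of peptide.

Is this sure to work? I can rely on the model for the one peptide it is established for, at 800 μM and pH 6 with 3.2–8 mM lanthanide chloride, though trade-offs between phases make the ratio an estimate. With other anions or no excess metal, it is only worth trying, and I'd compare the homogeneous ratio with ICP-OES and ultraviolet absorbance of a briefly washed pellet from the same preparation. For our chloride demonstration, I'm sizing the order from the complex's ratio.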